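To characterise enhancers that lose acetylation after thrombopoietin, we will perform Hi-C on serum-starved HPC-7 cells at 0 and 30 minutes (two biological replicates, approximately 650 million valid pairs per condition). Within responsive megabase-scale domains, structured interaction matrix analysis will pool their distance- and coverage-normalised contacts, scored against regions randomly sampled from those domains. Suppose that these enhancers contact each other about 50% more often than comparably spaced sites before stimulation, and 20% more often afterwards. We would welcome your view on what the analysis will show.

The analysis should show that these enhancers preferentially contact one another before stimulation, and that the preference weakens but persists at 30 minutes. Enrichment falls from about 1.5 to 1.2, which is a 20% drop in relative contact frequency, or a loss of roughly 60% of the excess over background.

The natural question is whether random sampling could make any similarly placed sites look enriched. That would require the baseline to miss an effect of spacing, coverage or domain location. Here, contacts are normalised for distance and coverage, the random regions come from the same domains, and the excess is measured against comparably spaced sites. The enhancers also occupy the same positions at both times, so a fixed positional bias would not produce the decline.

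Pooling many enhancer pairs at this depth should comfortably resolve a change of this size, with the two replicates showing its reproducibility. You can describe the result as a rapid, partial loosening of contacts, averaged over these enhancers, that accompanies their loss of acetylation.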